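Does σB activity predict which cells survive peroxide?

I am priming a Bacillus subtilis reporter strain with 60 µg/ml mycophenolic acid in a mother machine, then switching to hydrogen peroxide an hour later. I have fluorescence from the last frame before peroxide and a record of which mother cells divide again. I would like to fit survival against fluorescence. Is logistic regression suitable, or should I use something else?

Logistic regression is fine, but you need a longer priming step first. After an hour, your predictor is largely baseline fluorescence, so a flat fit would say little about protection by induced σB. This drug brings the reporter halfway up in roughly 190 minutes and then holds it high. Short priming suits CCCP, whose transient response at 40 µM is about tenfold faster.

Do one run without peroxide, imaging at 10-minute intervals for 10 hours or longer. Compute (mean − baseline)/(maximum − baseline), and schedule peroxide to arrive once this has settled above about 0.9. If you cannot do that run, allow 6–8 hours, which is an extrapolation, and verify that the mean has flattened. Subtract your dye-measured tubing delay from each intended arrival time.

For the predictor, use each mother's mean over the final four to six frames before peroxide arrives, less its unstressed baseline. Decide exclusions from pre-peroxide frames only, or you will be selecting on the outcome.

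Hours of nucleotide depletion could change survival without σB, so record elongation and include ΔrsbP and DMSO controls.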